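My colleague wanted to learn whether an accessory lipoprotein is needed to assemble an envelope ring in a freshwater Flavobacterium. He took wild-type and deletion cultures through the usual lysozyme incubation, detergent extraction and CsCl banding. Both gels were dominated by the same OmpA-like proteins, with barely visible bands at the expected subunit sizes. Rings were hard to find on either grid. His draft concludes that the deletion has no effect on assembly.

The matching gels do not support that conclusion, because they mostly show material that may be unrelated to the ring. Lysozyme given before detergent can apparently leave pieces of peptidoglycan studded with OmpA-like proteins. Both strains would yield these particles, masking even a substantial assembly defect.

He should repeat the isolation with digestion moved to the pellet. After lysis in 1% dodecyl maltoside and clarification at 10,000 × g, he should centrifuge at 140,000 × g for 40 minutes. The pellet goes into 50 mM Tris pH 7.5, 500 mM NaCl, 1% dodecyl maltoside, 5 mM EDTA, protease inhibitors and 0.5 mg/mL lysozyme. Fifteen minutes at 37 °C lets the enzyme attack the exposed wall. A second high-speed spin then recovers the rings for banding while detached proteins remain in solution.

Experience with this change is narrow, so he should first try both orders on one wild-type culture. Once mass spectrometry confirms that ring subunits dominate, he can compare equal amounts of the two strains by gel and microscopy.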